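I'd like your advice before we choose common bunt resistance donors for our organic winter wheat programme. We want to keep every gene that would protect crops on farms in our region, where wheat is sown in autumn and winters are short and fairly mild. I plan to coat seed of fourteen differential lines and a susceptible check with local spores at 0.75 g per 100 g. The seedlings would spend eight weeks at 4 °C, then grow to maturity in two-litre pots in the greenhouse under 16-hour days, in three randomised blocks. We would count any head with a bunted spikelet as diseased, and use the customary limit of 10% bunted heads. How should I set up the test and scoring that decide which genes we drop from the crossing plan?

Since you want to keep every useful gene, the error I most want to avoid is rejecting one that would have worked on your farms. A weak donor can be caught later, but a discarded one is rarely retested.

I first wonder whether susceptible plants could escape infection. Your spore dose is heavy, cool germination favours bunt, and the check will expose a failed inoculation. Eight weeks at 4 °C should vernalise the lines, and local spores are appropriate provided they represent the region's farms. Counting partly bunted heads is strict, but those heads do contaminate grain.

What I can't dismiss is that 10% in these pots may not mean 10% in your fields. Bunt resistance depends partly on whether the plant stops or outgrows the fungus before it reaches the developing head, and its expression can vary with temperature and growing conditions. Heavy inoculum, prolonged constant cold and then forcing under long days differ considerably from a short, mild winter. Plants in pots may also tiller differently, changing the proportion of bunted heads. So there is a risk that a line exceeds the limit indoors yet protects well outside.

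Would the check reveal that? I don't think it would, because it has no resistance to lose. More blocks would only measure the same bias more precisely, and raising the limit would be guesswork, since the shift could differ among genes.

With only fifteen entries, I can avoid that assumption cheaply. I would sow the same inoculated seed outdoors locally at the normal autumn date, in three randomised blocks of short rows, and score at least 100 heads per row, counting any bunted spikelet as you planned. Let that nursery decide, with the greenhouse serving only to prioritise early crosses.

Drop a gene only when its line clearly exceeds 10% in the field in two seasons, and count a season only if the check is heavily bunted, say above 50%. Keep borderline lines meanwhile. I expect the strongest and weakest lines to agree across settings, with some others looking worse indoors. I am only moderately sure of that difference, but confident that the greenhouse alone shouldn't eliminate a donor.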